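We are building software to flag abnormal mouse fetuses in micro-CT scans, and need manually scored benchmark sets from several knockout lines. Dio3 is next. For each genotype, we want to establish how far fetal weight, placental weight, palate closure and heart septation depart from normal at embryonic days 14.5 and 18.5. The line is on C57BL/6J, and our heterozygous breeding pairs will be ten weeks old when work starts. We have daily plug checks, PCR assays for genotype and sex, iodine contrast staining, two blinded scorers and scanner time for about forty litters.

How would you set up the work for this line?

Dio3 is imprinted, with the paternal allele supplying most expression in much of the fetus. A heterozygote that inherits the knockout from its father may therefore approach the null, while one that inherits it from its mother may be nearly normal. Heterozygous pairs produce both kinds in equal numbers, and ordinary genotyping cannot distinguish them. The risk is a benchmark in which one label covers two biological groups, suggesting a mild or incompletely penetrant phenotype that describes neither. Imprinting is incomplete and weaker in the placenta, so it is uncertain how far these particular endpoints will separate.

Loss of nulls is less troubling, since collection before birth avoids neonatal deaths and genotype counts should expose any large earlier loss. The benchmark also needs a group labelled normal, so would the wild types in these litters deserve that label? Each develops in a heterozygous mother beside mutant siblings. Dio3 inactivates thyroid hormone in the uterus and placenta, so reducing it could affect the entire pregnancy. Any shared change in growth or closure would vanish from a littermate comparison, and the software would be tested against affected fetuses labelled healthy. That is only a possibility, but littermates cannot test it.

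At each age, I would collect eight intercross litters and six concurrent litters from two wild-type parents of the same colony, matched for age and parity. Three litters from each reciprocal heterozygote by wild-type cross would use the remaining scans and give a preliminary view of parental origin. Score everything blind, keeping wild types from different crosses separate. Report each genotype against both its littermates and the wholly wild-type litters, analysing each age separately and treating the dam as the replicate between crosses.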